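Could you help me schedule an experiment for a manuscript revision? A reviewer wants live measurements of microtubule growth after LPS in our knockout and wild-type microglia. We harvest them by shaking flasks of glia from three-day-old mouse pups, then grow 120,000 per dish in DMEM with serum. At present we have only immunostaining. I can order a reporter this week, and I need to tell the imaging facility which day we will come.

Book the microscope for two days after transduction with single-stranded AAV-DJ. Despite their reputation, microglia cultured your way express this standard vector quickly. Budgeting a week, or arranging special capsids or self-complementary packaging, would just delay your revision.

Ask for CBh driving a plus-tip-binding peptide joined to eGFP. Plate on Tuesday, using collagen IV-coated glass, 10% FBS and 10 ng/mL CSF-1. Transduce on Wednesday and film on Friday. At 5 × 10^4 genomes per cell, each dish takes 6 × 10^9 genomes, or 1.5 µL if your titer is 4 × 10^12 per mL. Expect modest, consistent fluorescence, and resist boosting it.

Rehearse first, since the evidence is from one laboratory and others report uneven results. In both genotypes, try one-third, full and triple doses, count labeled cells, and choose the smallest giving distinct tracks in five-minute movies.

By qPCR, virus alone should leave Il1b, Nos2 and Ptgs2 at untreated levels while LPS raises them, though interferon effects could escape that panel. In transduced wild-type cells, 5 µg/mL LPS should bias growth outward in about an hour, with tracks most numerous near four hours.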